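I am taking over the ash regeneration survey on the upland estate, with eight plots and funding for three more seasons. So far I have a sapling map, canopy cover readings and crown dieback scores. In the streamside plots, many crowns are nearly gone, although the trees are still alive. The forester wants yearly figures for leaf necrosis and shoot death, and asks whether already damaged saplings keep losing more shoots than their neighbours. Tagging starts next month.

The natural plan is to tag any two live shoots per sapling and average the results. By the stream, though, I would mostly be tagging lush collar sprouts. These can remain largely unspotted and come through winter alive on very susceptible trees. With a sprout share f, my estimate would be (1 − f) × branch mortality + f × sprout mortality. If two fifths were sprouts and all lived, I would report only three fifths of the branch loss.

So I'll choose the terminal shoots of two accessible branches, writing down origin and crown dieback. Each September I'll tally leaves, necrotic leaves and scars. Each spring I'll record survival, treating deaths from girdling below the annual growth as missing, since I can't attribute them to that shoot's leaves. Lost shoots get ordinary branch replacements, and lost saplings get symptomatic ones, or my sample will gradually fill with sprouts and tolerant trees.

The crucial decision is to give anything above 20 leaves its own analysis. If there are only a handful, I'll exclude them and say so. That threshold has modest support, and weak sprouts may behave differently, so I'll inspect both outcomes by leaf count and origin within plots and years.

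For ordinary shoots, I'll link two binomial models, each with tree and plot-by-year random effects. Logit necrosis depends on crown status and cover. Logit mortality depends on those plus necrosis probability and defoliation. I anticipate comparable necrosis across crown classes, but around four times the odds of shoot death on damaged trees.

Afterwards I'll refit with the vigorous shoots restored. Even if all n sprouts survive, their upper 95% mortality limit is roughly 3/n, or higher with clustering, and lasting resistance remains unproven.

Should the forester ask about spore production, I'll need to overwinter fallen rachises, incubate them damp and count apothecia.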